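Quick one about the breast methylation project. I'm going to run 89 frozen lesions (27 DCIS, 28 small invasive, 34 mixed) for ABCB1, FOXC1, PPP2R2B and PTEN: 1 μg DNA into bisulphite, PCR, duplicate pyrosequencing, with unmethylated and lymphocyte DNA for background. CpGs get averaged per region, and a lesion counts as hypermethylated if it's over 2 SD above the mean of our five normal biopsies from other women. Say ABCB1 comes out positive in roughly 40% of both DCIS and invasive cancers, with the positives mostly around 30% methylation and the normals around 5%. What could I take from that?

Pyrosequencing reports the fraction of amplified molecules that retain cytosine after bisulphite treatment, averaged over every cell in the sample. Unconverted DNA therefore mimics methylation, but explaining 30% would require gross failure confined to certain lesions. The unmethylated control and non-CpG cytosines in the reads would expose that. Infiltrating leukocytes could also contribute, but they would need substantial ABCB1 methylation, which the lymphocyte control tests. Unmethylated stroma would instead dilute the signal.

Five normals estimate variation between women imprecisely, so the cutoff could misclassify lesions near it. These positives, however, lie about 25 percentage points above normal. If ordinary variation put 40% of women that high, five normals would all be low only about 8% of the time, and that would also require a strikingly bimodal normal population. Without lesion-associated methylation, the much likelier result is lesions clustered near 5% with a few marginal positives.

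The result would support ABCB1 hypermethylation in a substantial subset of lesions, already present in DCIS and about as frequent in small invasive cancers. That fits an event preceding invasion. The exact 40% depends somewhat on the cutoff, these group sizes could hide a modest difference between stages, and methylation alone does not establish silencing or a role in progression.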